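An injection of the implantation signal LIF on day four of pregnancy fails in certain mutant mice, yet the same signal on day five lets embryos attach. Their uteri become receptive late. Whenever a schedule comes from normal cases, a delayed ability can be mistaken for a missing one.

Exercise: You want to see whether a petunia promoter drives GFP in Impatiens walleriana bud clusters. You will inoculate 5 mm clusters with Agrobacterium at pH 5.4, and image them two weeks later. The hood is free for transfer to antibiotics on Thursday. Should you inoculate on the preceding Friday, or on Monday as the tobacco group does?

Solution: Monday copies another tissue's schedule, and so could confuse lateness with inability. The clusters are like the mutant uterus, and three days of contact is like the day-four injection. Few would fluoresce, and you might call a good promoter inactive. The match is incomplete, however: the mice need a later dose, while the clusters need longer contact, for reasons still unknown.

Choose Friday. These clusters transform well after six or seven days of co-culture, and barely at all after two or three. To get through six days without overgrowth, place ten clusters per dish on filter paper moistened with just 40 µL or so of medium, without agar. That restrains Agrobacterium for up to ten days. Keep them dark at 24°C until Thursday.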